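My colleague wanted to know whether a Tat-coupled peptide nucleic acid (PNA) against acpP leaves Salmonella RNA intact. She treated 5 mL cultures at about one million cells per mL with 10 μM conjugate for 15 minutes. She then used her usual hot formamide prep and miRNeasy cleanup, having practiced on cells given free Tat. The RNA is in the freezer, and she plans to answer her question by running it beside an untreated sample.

Ribosomal bands arise from RNA that has passed through both treatment and extraction, and the two can interact. Under her conditions, hot formamide is expected to leave 23S and 16S clearly out of position despite the cleanup. She could mistake that for antisense damage. Her practice run offers no protection, because the shift is associated with intact Tat-PNA. Borrowing a KFF or RXR conjugate could miss it too.

She should repeat the treatment with targeting and scrambled conjugates, keeping untreated and free Tat controls. After RNAprotect Bacteria, she should split and pellet each culture. One portion gets her existing prep. The other gets lysozyme (0.5 mg/mL in TE, pH 8.0) for 5 minutes at room temperature, 3.5 volumes of RLT, ethanol to 60%, and the same columns.

She should then load 80 ng per lane on a 6% polyacrylamide, 7 M urea gel. Displacement with both conjugates that disappears with lysozyme indicates an extraction artifact. Any smear below 100 nucleotides is of unknown identity and does not alone prove degradation.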